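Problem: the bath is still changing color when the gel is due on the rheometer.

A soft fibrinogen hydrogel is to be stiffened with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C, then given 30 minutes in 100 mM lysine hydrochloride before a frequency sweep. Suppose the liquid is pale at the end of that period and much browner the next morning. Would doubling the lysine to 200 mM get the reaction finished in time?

Cause: Color development is still under way at 30 minutes, and doubling the dose is the wrong way to hurry it. Lysine hydrochloride carries salt into the bath, and that salt slows the browning. With this buffer and glutaraldehyde level and no protein present, about 50 mM browns fastest, while 200 mM lags behind as little as 20 mM. Both 100 and 200 mM reach much the same shade in a day, so a dark bath next morning cannot vouch for a quick stop.

Fix:

1. Lower the dose to 50 mM, taken from a stock titrated to pH 7.0.

2. Keep the 30 minutes at 25 °C, but expect some reaction to remain. On the evidence of color in solution, something like a quarter of the glutaraldehyde will be left.

3. Count those minutes as cross-linking time when comparing moduli. If any earlier stage is done chilled, remember that cross-linking goes faster at 25 °C. Try washing the gel before loading it.

If your conditions differ: The same order of doses is not assured in saline, at another pH or temperature, or with another glutaraldehyde level. Set up clear samples of your actual bath without protein, covering 20 to 200 mM lysine hydrochloride. Alongside them, run 50 mM supplemented with 150 mM NaCl, so that its chloride equals that of the 200 mM sample. Monitor 437 nm for an hour and correct for baseline. Express each reading as a fraction of the 24-hour absorbance shared by the strongest doses, which stands in for complete conversion. Take the dose that advances most in the time your gel allows.

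If leftover aldehyde is critical: A pale bath at high dose might reflect delayed color with no delay in aldehyde capture. To find out, run 50 and 200 mM quenches together at the same pH. At your regular stopping time, assay free glutaraldehyde by a method that works in lysine and does not use the browning. A higher result at 200 mM means the surplus is counterproductive.

Otherwise, change the protocol to 50 mM and run the sweep.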